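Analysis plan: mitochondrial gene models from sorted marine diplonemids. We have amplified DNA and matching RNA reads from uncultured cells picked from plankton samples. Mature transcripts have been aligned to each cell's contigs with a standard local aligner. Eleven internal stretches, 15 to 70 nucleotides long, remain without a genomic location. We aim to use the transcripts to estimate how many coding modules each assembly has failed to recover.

No stretch will be scored as missing until its two neighbours have been tested. Dense A-to-I and C-to-U editing near module ends can halt an alignment even though the DNA is present, which would make our assemblies look less complete than they are.

For each gap, we will extract the DNA following the upstream match and preceding the downstream match, oriented like the transcript and somewhat longer than the gap. After recoding G as A and T as C in both DNA and cDNA, we will extend each match without gaps. We will then restore the bases and require differences to be genomic A to cDNA G or genomic C to cDNA T. Very short fits will carry little weight, since L recoded bases match by chance with probability 0.5^L at equal base frequencies. Leftover junctional T runs will be considered as appended uridines.

Successful extensions will enlarge existing modules. Remaining stretches will be sought in all contigs and raw DNA reads with the same tolerance, and reported as unassigned if no source emerges.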